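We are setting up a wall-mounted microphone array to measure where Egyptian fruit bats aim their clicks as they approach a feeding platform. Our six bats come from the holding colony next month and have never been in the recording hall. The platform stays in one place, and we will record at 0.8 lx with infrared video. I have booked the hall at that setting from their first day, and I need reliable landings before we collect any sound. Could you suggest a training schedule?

Turn the hall up to about 28 lx and teach the bats the platform's location before you ask them to find it at 0.8 lx. Naive Egyptian fruit bats may fail to learn a location in near darkness, although they can reach it there once it is familiar. They are highly visual and probably learn the layout by sight, which reaches farther than sonar. On your present booking, few or none might qualify within a hundred trials each, and adding bats would be a poor remedy.

1. With the lights up, fix the platform in its recording position and mark that position exactly. Put inaccessible fruit elsewhere to control for smell. Let the bats fly freely until they discover the reward.
2. Still at 28 lx, release them from varied places, allowing three minutes of rest after landings. Continue until each succeeds on 80% of trials on two consecutive days.
3. Lower the light to 0.8 lx, leave the layout alone, and retrain to the same standard. Give each bat as long as it needs.
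4. Record from a bat only after this second pass. If it stalls, more lit practice or gradual dimming is sensible, although neither has been tested.

Accept landings that take several approaches, and log direct ones separately. Trained bats circle more in dim light and land about four times in five, so demanding a clean first approach could exclude good animals.

Memory also matters when you interpret the array data, because a bat may click toward where it expects the platform to be. To check, shift the platform about 15 cm on at most one mid-session trial a day, and look for flights or clicks aimed at the old spot.

The evidence for this schedule is limited, so let your daily scores set the recording date. Do not describe the recordings as free of vision, since the bats may still see at 0.8 lx.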